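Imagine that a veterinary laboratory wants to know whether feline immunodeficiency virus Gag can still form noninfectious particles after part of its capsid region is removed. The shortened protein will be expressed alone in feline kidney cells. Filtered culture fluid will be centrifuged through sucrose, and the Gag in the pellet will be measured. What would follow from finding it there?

Filtration selects for small size, centrifugation for sedimentation, and the gel for protein. None selects for shape, so a band cannot imply correct assembly. Indeed, HIV-1 Gag minus its capsid N-terminal domain pellets from HEK293T cultures whose cells show dense membrane patches without recognizable particles.

Whether the feline protein does likewise is an open question, so shape must be observed directly. Examine sections of the producer cells by electron microscopy, with full-length and empty-vector controls. Provided that full-length Gag forms spheres, score spherical buds and free particles as particle formation, and patches alone as abnormal assembly.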